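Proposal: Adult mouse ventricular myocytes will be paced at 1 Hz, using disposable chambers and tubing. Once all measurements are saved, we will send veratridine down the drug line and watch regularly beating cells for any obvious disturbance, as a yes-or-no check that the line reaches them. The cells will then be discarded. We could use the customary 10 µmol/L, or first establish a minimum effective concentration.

Review: Carryover into later runs is no concern, since the chamber and tubing are thrown away. More interesting is the use of a channel-scale dose in freely working cells, where small effects can multiply with repetition. Probably through progressive sodium and calcium loading, even 20 nmol/L can disturb these cells, and 10 µmol/L should overload them irreversibly.

That spoils an experiment when the cells must afterwards recover. Here the data are already collected, and the only question is whether solution arrives. Abrupt hypercontracture answers that as well as extra beats do. Finding a minimum dose would add work without changing the answer, so use 10 µmol/L.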